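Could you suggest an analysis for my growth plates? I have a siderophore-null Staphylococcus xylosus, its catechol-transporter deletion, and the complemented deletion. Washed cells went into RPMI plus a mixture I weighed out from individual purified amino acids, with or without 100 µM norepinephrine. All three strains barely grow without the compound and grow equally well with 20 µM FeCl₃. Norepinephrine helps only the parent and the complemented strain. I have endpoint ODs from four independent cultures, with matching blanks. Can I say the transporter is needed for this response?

Yes, and the ordinary comparison will do. These assays can mislead when the medium contains casamino acids, which may bring in catechol-like iron carriers and feed the parent in wells meant to have no ligand. Your amino acids are individually purified, so that source is absent. Your untreated wells can serve as the baseline.

1. Subtract the matching cell-free blank from every reading.
2. For each independent culture, calculate gain = corrected OD with norepinephrine − corrected OD without it.
3. Plot the four gains for each strain, with their mean and confidence interval.
4. Compare the deletion's gain with those of the parent and the complemented strain, treating each culture as one replicate.
5. Show the FeCl₃ readings alongside, since they establish that the deletion can grow normally when iron is plentiful.

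A gain that shrinks on deletion and returns on complementation supports your conclusion. Keep your present medium, and report that the transporter is required for norepinephrine-stimulated growth under these iron-limited conditions.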